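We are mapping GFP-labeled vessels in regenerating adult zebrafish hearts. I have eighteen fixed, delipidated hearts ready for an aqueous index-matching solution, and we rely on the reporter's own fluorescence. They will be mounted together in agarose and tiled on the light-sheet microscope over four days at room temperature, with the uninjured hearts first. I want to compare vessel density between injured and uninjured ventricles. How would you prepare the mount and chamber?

Put 1% (w/w) EDTP, sold as Quadrol, in the matching solution, the agarose and the chamber bath. It is a different compound from EDTA. GFP fades while waiting at room temperature as well as under illumination, so even with a gentle laser, your injured hearts could appear to have fewer vessels simply because they come last. EDTP brightens GFP and slows its loss.

Mix 1 g with 99 g of your medium, then measure the refractive index and pH. Soak the hearts in darkness at 25 °C until transparent, renewing the solution daily. Embed them in 2% agarose made in that solution and set it at 4 °C. Fill the chamber with the same solution so the additive cannot wash out.

Evidence over several days is mostly qualitative, so first run spare heart slices through your schedule with and without EDTP. Include a pH-matched control, since EDTP is alkaline. Protection is partial, so keep exposure low, alternate the groups and finish by reimaging the first tile.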